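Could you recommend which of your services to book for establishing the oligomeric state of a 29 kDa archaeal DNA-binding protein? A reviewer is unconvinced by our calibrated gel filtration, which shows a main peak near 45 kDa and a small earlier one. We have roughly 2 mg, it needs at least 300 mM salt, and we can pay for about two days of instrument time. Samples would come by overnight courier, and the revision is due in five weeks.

I'd book SEC-MALS (size exclusion with multi-angle light scattering). It measures mass independently of shape, which addresses the weakness in your data: an apparent 45 kDa could be an elongated 29 kDa monomer, a compact or column-retarded 58 kDa dimer, or the two in exchange. It handles 300 mM salt well and usually fits into one day. I can't confirm a particular facility's services, prices or queue, so ask now for a slot within two weeks.

Request a Superdex 200 Increase 10/300 or equivalent, equilibrated overnight in your buffer, with a BSA control. Run 100 µL injections at about 0.5, 1.5 and 5 mg/mL, using roughly 0.7 mg altogether. A constant mass near 29 or 58 kDa identifies the main peak, while a mass that rises with concentration indicates self-association. The earlier peak should get its own mass if it is resolved and abundant enough.

Keep the second day for sedimentation velocity analytical ultracentrifugation, which is the better choice if the mass is intermediate or the protein sticks to the column. Three concentrations spanning about 0.1 to 1 mg/mL, at 400 µL each, need another 0.6 mg or so. I'd skip mass photometry, because your monomer is near its lower limit and the nanomolar concentrations can dissociate a real dimer.

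Before shipping, check A260/A280. Around 0.6 suggests clean protein, while much above 0.7 suggests bound nucleic acid, which could explain the early peak and distort the masses. If so, clean it up on heparin or by gel filtration in 1 M salt. The early peak could also be a slowly forming oligomer, whose share may change in transit. To check, run a little on your own column now and after three days at 4 °C, at the same concentration and volume. If the ratio shifts, report the sample's age with the results.

Send about 1.5 mg on cold packs early in the week, or on dry ice if you know it survives thawing. Include the sequence, exact buffer recipe and some matched buffer, and ask them to spin the sample before loading. For the reviewer, plot molar mass across the peak at all three concentrations, with the expected monomer and dimer masses marked.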